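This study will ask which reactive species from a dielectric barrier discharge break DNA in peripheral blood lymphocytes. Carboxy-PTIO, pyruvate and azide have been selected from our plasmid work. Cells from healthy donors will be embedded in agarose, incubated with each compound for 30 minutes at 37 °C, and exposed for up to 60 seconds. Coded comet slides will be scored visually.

**Eligibility.** A scavenger will enter the analysis only if identically handled, unexposed lymphocytes receiving it score within replicate variation of buffer. Solvent and positive controls will accompany this screen. Comparing exposed slides alone could mislead, because carboxy-PTIO can protect plasmid while itself producing approximately 60% lymphocyte damage that plasma leaves unaltered. Evidence is limited, and it appears harmless or protective in some other systems, so anyone following this plan must verify it locally.

**Failed screens.** Concentration or incubation will be reduced and plasmid protection reconfirmed. Compounds with no harmless, effective condition will be replaced.

**Primary analysis.** Raw scores at 0, 15, 30 and 60 seconds will be plotted for at least three independent experiments, with exposures shortened if scores saturate. Where baselines are low and similar, protection will equal 1 − (S − S₀)/(V − V₀). S and V denote exposed scavenger and vehicle scores, and S₀ and V₀ their unexposed counterparts. High, flat curves will be classed as reagent damage and excluded from this calculation.

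**Reporting.** Attributions will require an unrelated scavenger or direct measurement. A missing or elevated scavenger-only control will render that species' cellular role undetermined.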